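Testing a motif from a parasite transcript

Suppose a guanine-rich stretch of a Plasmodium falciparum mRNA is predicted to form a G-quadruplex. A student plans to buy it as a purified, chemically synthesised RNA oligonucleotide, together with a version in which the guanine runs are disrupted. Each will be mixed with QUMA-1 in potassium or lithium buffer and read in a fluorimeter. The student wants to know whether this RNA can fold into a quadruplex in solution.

Run the ordinary four-way fluorescence comparison, with no nuclease treatments. Such treatments are needed when QUMA-1 is used to assess RNA in fixed parasites. There, much of the staining looks nuclear and is DNase-sensitive, so whole-parasite brightness overstates the RNA signal, and parallel DNase, RNase and buffer slides are required. Here the only nucleic acid in the cuvette is synthetic RNA. Whatever causes the DNA-dependent staining in cells, there is no DNA to contribute. An RNA made by in vitro transcription would need DNase treatment to remove its template, but chemical synthesis leaves no template.

1. Prepare RNase-free buffers that differ only in containing potassium or lithium. Potassium stabilises quadruplexes, whereas lithium supports them poorly.
2. Dilute the intact and disrupted oligonucleotides to the same concentration in each buffer. This gives four samples whose brightness can be compared fairly.
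3. Take all four through the same folding procedure, so that handling cannot account for a difference.
4. Add the same amount of QUMA-1 to each. Prepare a dye-only blank in each buffer to measure fluorescence that does not require RNA.
5. Read replicate samples at identical instrument settings and subtract the appropriate blank.
6. Compare the intact RNA in potassium with the other three samples. The lithium sample tests dependence on the ion, and the disrupted versions test dependence on the motif.

Much brighter fluorescence that requires both the intact motif and potassium supports quadruplex formation. Similar brightness in all four samples provides no such support. A positive result shows that the sequence is able to fold, and does not show that it is folded inside a parasite.

The student's question concerns only folding in solution. The assay should therefore go ahead as planned, with a motif-dependent, potassium-dependent increase reported as evidence that this RNA can form a quadruplex.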